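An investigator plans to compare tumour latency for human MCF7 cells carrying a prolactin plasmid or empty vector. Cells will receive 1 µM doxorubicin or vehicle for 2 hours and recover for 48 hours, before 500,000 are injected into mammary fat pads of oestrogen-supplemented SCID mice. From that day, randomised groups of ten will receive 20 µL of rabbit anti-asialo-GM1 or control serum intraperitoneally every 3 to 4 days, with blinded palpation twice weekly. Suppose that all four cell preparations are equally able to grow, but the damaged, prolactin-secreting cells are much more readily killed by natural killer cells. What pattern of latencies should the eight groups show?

One group should stand out with a longer latency: mice given doxorubicin-treated, prolactin-secreting cells and control serum. Some may remain tumour-free during observation. The same cells in mice given anti-asialo-GM1 should form tumours about as early as the other preparations do in antibody-treated mice. The remaining six groups, comprising undamaged prolactin cells and both damaged and undamaged vector cells, each with either serum, should have broadly similar, shorter latencies.

SCID mice lack functional B and T cells but retain natural killer (NK) cells. With control serum, these will kill a larger share of the damaged, prolactin-secreting inoculum, leaving fewer founders that need more doublings to become palpable. Anti-asialo-GM1 depletes NK cells, and repeated dosing keeps them low. Since all four preparations are equally able to grow, removing NK cells should remove most or all of the delay. Depletion may also bring the other tumours forward a little, because NK cells can exert some restraint on any graft.

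Could the antibody instead alter latency by acting directly on the MCF7 cells? It would have to bind them and appreciably affect their survival. Any killing would delay tumours, which is opposite to the predicted rescue, and an effect common to MCF7 cells would appear across all four preparations. To mimic the rescue, it would have to benefit only cells that are both damaged and secreting prolactin. Nothing here suggests that, whereas their greater NK sensitivity is given, so the prediction stands.

The expected result is therefore an interaction: prolactin and DNA damage together delay tumour formation, and NK depletion largely abolishes that delay.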